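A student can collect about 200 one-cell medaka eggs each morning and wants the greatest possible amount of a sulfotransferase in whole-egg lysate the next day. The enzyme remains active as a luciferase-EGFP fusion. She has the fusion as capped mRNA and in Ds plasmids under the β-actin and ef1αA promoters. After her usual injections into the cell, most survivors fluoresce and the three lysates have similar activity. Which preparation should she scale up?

Start with how activity reaches the tube. Of N injected eggs, a fraction s survives, a fraction p of those expresses, and each positive egg contributes activity a. The harvest is therefore H = N × s × p × a.

Because p is high under all these conditions, scoring fluorescence says little about H. The term with room to grow is a, which sums enzyme made inside and outside the embryo. Conventional injection is designed to serve only the embryo, and her comparison has explored only that route.

Take a as 1 for cytoplasmic plasmid. With yolk delivery, she should expect it to stay near 1 for mRNA, fall somewhat below 1 for β-actin, and reach about 3.5 for ef1αA. No single site multiplier applies to every construct, so her tie cannot identify the best one.

Yolk injection lowers s from around 0.8 to around 0.7. With N fixed and p similar, the ratio of harvests is 3.5 × 0.7 ÷ 0.8, or about 3. She should scale up ef1αA in the yolk, making one morning worth three.

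1. She prepares the ef1αA Ds plasmid at 10 ng/µL with 100 ng/µL Ac transposase mRNA. Dropping to 1 ng/µL reduces a, whereas 20 ng/µL reduces s without raising a.
2. She places the eggs in wells, unaligned, and injects 2–4 nL into the yolk. If spawning allows, she raises N to 250 to replace losses.
3. She keeps them at 28°C and stops at one day, because a falls afterward.
4. She picks the fluorescent eggs, whose signal should lie mostly in the yolk, and homogenizes them entire, initially at 40 per 50 µL of buffer.
5. She measures the cleared supernatant against an uninjected control.

These planning values have a small evidence base and may not carry over exactly to her enzyme or strain. Measuring H for each construct at each site will settle that.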